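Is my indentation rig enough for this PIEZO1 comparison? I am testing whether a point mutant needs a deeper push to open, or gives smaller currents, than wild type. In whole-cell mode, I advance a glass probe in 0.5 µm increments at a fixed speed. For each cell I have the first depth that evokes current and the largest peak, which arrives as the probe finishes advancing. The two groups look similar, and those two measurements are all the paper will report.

**Best answer:** Yes, carry on with your rig.

Indentation causes trouble when people read the falling phase of the current as inactivation. During the hold, the cell yields and force drops, which probably shuts channels whether or not they can inactivate. A normal decay then needs testing with suction on a patch. Reports vary on how serious this is, so compare both stimuli yourself if you ever study kinetics.

Your measurements are complete by the time the probe stops, so relaxation during the hold cannot affect them. Confirm that timing by overlaying current and probe movement for both constructs.

Then analyse as usual. Measure depth from first contact, and define threshold with one noise criterion throughout. Divide peak current by cell capacitance, and compare at matched depths as well as at the maximum. Treat each cell as one observation, use wild-type controls from the same days, and give confidence intervals for the differences. If the groups agree, write that the mutation did not detectably alter poke-evoked threshold or amplitude.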